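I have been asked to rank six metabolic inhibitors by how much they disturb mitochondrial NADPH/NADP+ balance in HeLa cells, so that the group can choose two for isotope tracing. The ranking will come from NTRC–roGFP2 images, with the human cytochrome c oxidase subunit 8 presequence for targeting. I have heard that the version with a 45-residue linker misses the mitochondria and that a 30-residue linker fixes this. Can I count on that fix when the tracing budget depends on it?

Yes, I can. This sensor, presequence and cell line are exactly where the 30-residue version is known to reach mitochondria, and its NADPH response in vitro is essentially unchanged. I don't need a linker screen. The 45-residue version glows in the cytosol, so with it I would rank the inhibitors by their cytosolic effects and might send the wrong two for tracing.

What is less certain is the reason. Import probably fails, presumably because of length, but the linkers also differ in sequence, and a particular sequence could cause cleavage or folding that blocks entry. That means I should copy the established 30-residue Gly/Ser/Ala linker exactly.

So what does the job need?

1. I will assemble the presequence, the reductase with both catalytic domains, that linker and roGFP2, in that order.

2. I will confirm overlap with a mitochondrial dye before reading any ratios, as I would for any targeted probe. Protease protection is there if we need proof that it is inside.

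3. I will make a matching inactive control by replacing the four active-site cysteines of the reductase with serines. An inhibitor that moves this control equally gives me no evidence of an NADPH change.

4. I will give both purified proteins 500 μM NADPH, using dimers because the monomer does not respond. Dithiothreitol and peroxide cannot substitute for this test, as the inactive protein reacts to them too.

5. I will use those two reagents to set the fully reduced and fully oxidized 405/488 nm ratios within the mitochondria.

6. I will run untreated wells at every time point. A few hours in imaging buffer can push the signal toward oxidation, which would flatter whichever inhibitor I imaged last.

I am ordering the 30-residue construct, and I will rank the compounds by their calibrated shifts beyond the untreated wells and the inactive control.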